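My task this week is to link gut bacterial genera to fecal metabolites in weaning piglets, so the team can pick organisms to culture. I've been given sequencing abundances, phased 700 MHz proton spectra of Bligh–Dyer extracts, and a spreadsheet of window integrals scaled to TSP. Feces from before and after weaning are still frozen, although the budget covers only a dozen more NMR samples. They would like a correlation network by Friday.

The network depends on those integrals representing metabolites. Such extracts can carry broad, variable signal at 1–5 ppm, probably macromolecular, even with sharp peaks. Each window gains its width times the mean background height, so an integral that is one fifth background reads 25% high. Weak peaks would rise together and correlate with any genus tracking that background. Normalization won't help.

First I'll overlay equally scaled spectra, enlarge 1–5 ppm, and test whether the gaps between peaks differ by weaning stage. Flat, coincident baselines would let me proceed directly.

If they fan out, I need ultrafiltered references, since I can't afford to filter everything. I'll rinse 3 kDa filters ten times to clear glycerol, spin matched fecal water from both stages at 14,000 × g for 30 minutes at 4 °C, and record the filtrates' spectra.

Next I'll convert a search width W into points, n = W/(Hz per point). For every unfiltered spectrum y, I'll calculate z(i) = y(i) − min[y(i−n), …, y(i+n)]. After checking that the first sixteenth of z contains no signals, I'll subtract its mean from all points.

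Choosing W matters most, because too narrow a search eats peaks and too wide a search leaves background. I'll try 175 Hz and several values around it, then apply to every piglet the one that best matches the reference baselines. I won't match peak heights, since extraction loses metabolites that no subtraction restores. For the same reason, filtrate values stay out of the extract table.

Then I'll discard the water region, which correction widens, reintegrate, confirm that the fanning has gone, and compare old and new integrals to estimate the bias.

Now I can build the network, favoring links that persist at neighboring widths and point the same way in the filtrates. Support for this correction is limited and mostly visual, so I'll check the decisive metabolites by standard addition before anyone starts culturing.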